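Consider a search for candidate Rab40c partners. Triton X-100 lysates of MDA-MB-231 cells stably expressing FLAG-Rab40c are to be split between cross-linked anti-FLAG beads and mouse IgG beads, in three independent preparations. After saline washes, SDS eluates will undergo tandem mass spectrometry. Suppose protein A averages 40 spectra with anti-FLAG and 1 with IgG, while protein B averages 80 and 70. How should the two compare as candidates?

Protein A is a strong candidate, whereas protein B behaves like background, despite having twice as many spectra in the anti-FLAG sample.

What matters is how much more of each protein is recovered with the bait than without it. Protein A is enriched about 40-fold over IgG. That figure is approximate, because a denominator of one spectrum is noisy, but even if the true background were three spectra, the enrichment would exceed tenfold. Protein B is enriched only 80/70, or about 1.1-fold. Counting noise alone on values of this size is roughly eight or nine spectra per run, so a difference of ten means little.

It may seem that B's higher count should earn it some credit. However, spectral counts rise with protein length and abundance, and plentiful proteins that stick to beads or antibodies can give large counts in any pulldown. Comparing each protein with itself in the control largely cancels these effects. Splitting the same lysate also ensures that both sets of beads encounter the same starting material.

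Protein A should therefore go on the shortlist, with its counts reported for each of the three preparations, and B should be set aside. The usual next steps for A are an anti-FLAG pulldown from cells lacking the tagged bait, to confirm that its recovery requires Rab40c, and a reciprocal co-immunoprecipitation.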